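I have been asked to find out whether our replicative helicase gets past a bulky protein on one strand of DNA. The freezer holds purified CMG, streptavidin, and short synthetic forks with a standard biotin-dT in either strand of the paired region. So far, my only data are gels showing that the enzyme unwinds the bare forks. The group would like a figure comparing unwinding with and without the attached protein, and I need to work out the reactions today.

The customary approach is to coat the fork and then add helicase, but that leaves me unable to tell failure to load from failure to pass. I could lose half my product before translocation was ever tested. So CMG has to go on first.

I also need an obstacle that stays put. Streptavidin drifts off standard biotin-dT in paired DNA, and testing the lone oligo would falsely reassure me because it is stable there. I'll get traptavidin, bind it to the annealed fork, and challenge it with free biotin at my assay's temperature and duration, leaving out helicase. Substantial loss would send me to a PEG4 spacer. A pilot shift will give me the saturating dose and binding time, perhaps 5–10 minutes.

For the real reaction, I'll give 50 nM CMG two hours at 37°C with about 5 nM bare fork and 0.1 mM ATPγS. Excess traptavidin comes next. Only then will I add 2.5 mM ATP plus excess biotin, allowing 10 minutes at 30°C. My stop buffer needs 0.5% SDS, 20 mM EDTA and micromolar single-stranded competitor to keep DNA from sticking in the wells. I mustn't heat the samples before the native gel.

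The figure needs helicase-first, obstacle-first and obstacle-free lanes. Early binding doesn't hurt every fork, and the steric explanation is only an inference, but inhibition in the obstacle-first lane alone would point to loading.

What would convince me of bypass? With the label on the modified strand, I should see product still carrying protein. Its shifted fraction should match with and without free biotin, or binding may have happened after unwinding. The leading-strand version should be strongly inhibited.

An endpoint could still conceal a pause, so I'll collect a time course with competitor added alongside ATP. If there is a lag, I'll compare melting with and without protein before blaming its bulk.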